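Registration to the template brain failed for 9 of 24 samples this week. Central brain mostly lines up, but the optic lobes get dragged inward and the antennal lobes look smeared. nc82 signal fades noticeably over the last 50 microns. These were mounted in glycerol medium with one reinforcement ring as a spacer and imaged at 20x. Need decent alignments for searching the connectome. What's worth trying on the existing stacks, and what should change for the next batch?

Your brains are probably squashed, since one ring is thinner than a brain, with fading nc82 compounding the problem. Check side views for flattened surfaces and compare thickness between failures and successes.

1. For existing stacks, verify voxel sizes and orientation, correct intensity with depth, and mask the optic lobes in both sample and template. Rerun affine registration, then a stiffer warp. Rescue stubborn samples with BigWarp landmarks, but replace badly crushed ones.
2. Next time, use two rings or a roughly 200 µm spacer, equilibrate in mountant overnight and ramp laser power with depth. Use 1 µm steps and glycerol immersion if available. If fading persists, switch to xylene clearing and DPX, which matches JRC2018 preparation.

Central brain alignment usually suffices for connectome searches, provided the neuropil around your arbors matches.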